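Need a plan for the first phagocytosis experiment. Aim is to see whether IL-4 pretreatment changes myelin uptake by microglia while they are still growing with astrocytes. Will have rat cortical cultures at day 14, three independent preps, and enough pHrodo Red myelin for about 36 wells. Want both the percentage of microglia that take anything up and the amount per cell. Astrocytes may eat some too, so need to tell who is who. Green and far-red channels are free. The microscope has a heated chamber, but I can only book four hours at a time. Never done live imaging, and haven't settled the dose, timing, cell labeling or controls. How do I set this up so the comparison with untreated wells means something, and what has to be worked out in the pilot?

I'd compare 24 hours of rat IL-4 at 20 ng/mL with vehicle, using one imaging session per prep. Assuming 96-well plates, spend 12 myelin wells on the pilot and 24 on the experiment.

1. Record pHrodo live, then fix immediately, stain for Iba1 in far-red and match the same fields to identify microglia. Green IB4 (about 5 µg/mL for 30 minutes, then wash) is a convenient live label, but in mixed rat cultures it can miss ramified microglia, whose uptake you'd then credit to astrocytes. That concern comes from fixed staining, so rely on live IB4 only if it matches Iba1 in both vehicle and IL-4 pilot wells. Otherwise, use green for calcein AM to outline all live cells.
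2. Pilot 5, 15 and 50 µg/mL myelin in duplicate. Use the other six wells at the middle dose for pairs with IL-4, without IB4, and with cytochalasin D (10 µM, starting 30 minutes beforehand). Practice relocating fields after staining.
3. Warm the chamber first and use phenol red-free medium with CO₂ or HEPES. Image four fields per well at 20x every 20 minutes for three hours, with low light. Choose a dose and time where uptake is still rising and roughly 30 to 50% of microglia are positive, and fix there in the real runs.
4. Per prep, run three uptake wells and one cytochalasin well for each treatment. Add myelin-free wells for background, and set positivity from the cytochalasin controls.
5. From the last live frame, report percent positive among all Iba1-positive cells and integrated red intensity per positive microglial cell, scoring Iba1-negative uptake separately. Compare paired prep means (n = 3).

If uptake is slow, add myelin before your booking. IL-4 could alter acidification, and thus pHrodo brightness, so confirm any difference with fixed MBP staining inside microglia.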